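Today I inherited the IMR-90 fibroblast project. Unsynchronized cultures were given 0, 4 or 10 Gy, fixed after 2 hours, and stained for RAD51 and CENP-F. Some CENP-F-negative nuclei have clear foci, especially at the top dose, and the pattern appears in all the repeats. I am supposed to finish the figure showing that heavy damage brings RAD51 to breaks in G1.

The natural first move is to count more nuclei and add a short EdU label. Neither would tell me where these cells were when the beam was on. A G2 or mitotic cell that divided afterward would give me two damaged daughters, both 2N and negative for CENP-F and EdU. I cannot trust the checkpoint to stop every such cell, even at 10 Gy.

So I need a rerun with division prevented. Each dose, including sham, gets vehicle or 50 ng/mL nocodazole, from an hour before exposure right through to fixation. I will keep EdU present and discard labeled, mitotic and 4N cells, then score about 200 G1 nuclei per set in three experiments.

My readout is irradiated minus matching sham. If nocodazole abolishes it while S/G2 cells still make foci, the damage was probably inherited. Persistence would support G1 recruitment, and a partial fall would suggest both. I will also stain for RPA to look for resection.

Until then, my legend can say only "in G1 at fixation."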